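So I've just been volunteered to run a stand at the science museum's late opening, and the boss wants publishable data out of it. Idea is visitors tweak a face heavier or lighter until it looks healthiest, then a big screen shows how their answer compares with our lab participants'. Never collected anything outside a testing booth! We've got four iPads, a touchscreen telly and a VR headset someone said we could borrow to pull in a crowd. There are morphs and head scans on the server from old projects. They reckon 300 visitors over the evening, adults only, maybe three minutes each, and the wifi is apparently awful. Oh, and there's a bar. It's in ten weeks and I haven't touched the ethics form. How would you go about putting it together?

I'd run one short offline task on the four iPads and use the telly for results. Skip the headset, which is slow, needs a helper and mixes badly with alcohol.

- This week, pick one question, such as whether visitors choose the same weight as lab participants, and submit ethics. Cover anonymous on-screen consent, alcohol and body image, and ask the museum about risk assessments.
- By week three, choose the morphs your lab participants saw, in the same format and views, checking that donor consent covers public display. Failing that, use composites from consenting donors and collect a fresh lab sample. Don't swap photographs for head scans: the most attractive weight for men's faces can be higher in two-view 3D than in frontal photographs. If health judgements do the same, you'd mistake that for a difference between visitors and lab participants.
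- By week six, build the task: consent, age, gender, drinks so far, one practice and about eight faces. Match the lab's wording and range, randomise slider direction and start, and save every trial locally.
- By week eight, pilot in flight mode and preregister your analysis and exclusions.

Four iPads manage 80 people an hour at best, so expect perhaps 150 to 200 usable datasets. Bring three helpers, stands and battery packs, fix the screen brightness and turn on Guided Access.

Drive the telly from a laptop, with a helper typing in each visitor's score, and face it away from the queue so it can't bias answers. Add a play-only mode so groups and tipsy visitors can join in without entering your data.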